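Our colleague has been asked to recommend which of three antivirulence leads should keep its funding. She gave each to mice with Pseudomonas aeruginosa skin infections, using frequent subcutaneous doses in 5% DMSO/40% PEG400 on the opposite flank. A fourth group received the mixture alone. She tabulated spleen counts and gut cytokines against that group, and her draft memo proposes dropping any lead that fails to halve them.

These data cannot justify dropping a lead. That much PEG400 halts P. aeruginosa growth, and the mixture can reduce spleen counts and inflammation even from the opposite flank. Her reference mice may already be partly treated, so useful compounds could miss the cutoff despite perfectly matched controls. Reanalysis cannot retrieve the hidden benefit. The evidence for this is narrow, so she should compare saline, her mixture and aqueous cyclodextrin in infected mice on her schedule. She should then retest the leads in a vehicle that behaves like saline, keeping both controls, before allocating funds.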